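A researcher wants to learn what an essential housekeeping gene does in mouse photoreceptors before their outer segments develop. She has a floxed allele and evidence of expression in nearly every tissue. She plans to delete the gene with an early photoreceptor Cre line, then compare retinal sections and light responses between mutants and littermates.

**1. Which driver should she request?**

She should request the 219-kb BAC-Crx-Cre and verify with a reporter that it spares the pigment epithelium.

**2. Why would any Crx-Cre not do?**

The 12-kb promoter version also deletes in pigment epithelium and brain. It can produce whorls and systemic disease, exaggerating the gene's role in photoreceptors. Light responses can collapse with either driver, concealing the difference.

**3. What might the BAC knockout show?**

Outer segments may fail while layering and growth remain normal. Evidence across genes is thin, so she should examine each outcome separately.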